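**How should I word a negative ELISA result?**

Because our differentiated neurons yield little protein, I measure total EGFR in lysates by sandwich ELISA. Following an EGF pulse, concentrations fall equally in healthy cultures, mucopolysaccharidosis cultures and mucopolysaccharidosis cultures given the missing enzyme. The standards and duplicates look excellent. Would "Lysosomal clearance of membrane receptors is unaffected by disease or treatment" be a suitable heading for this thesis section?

**Best answer**

Your heading would declare every receptor normal after measuring just one. However accurate the ELISA, neurons can break down EGFR while the raft-associated coxsackievirus and adenovirus receptor (CAR) persists until the missing enzyme is supplied.

Add a validated total CAR assay for the same three groups, checking that bound ligand does not block detection. Keep using differentiated cells, as progenitors may show no defect. Pulse separate wells with EGF or recombinant canine adenovirus type 2 fiber knob, which triggers CAR uptake, at 200 ng/mL for 15 minutes at 4°C. Chase in ligand-free medium at 37°C. Keep your EGFR schedule and try 0, 0.5 and 2 hours for CAR, adjusting until healthy cultures show a definite decline. Normalize to total protein, divide by the baseline value and multiply by 100.

Retention of CAR alone means the defect is cargo-selective, and the treated cultures tell you whether it is correctable. The precedent is slim and comes from type VII, so test before assuming. Meanwhile, title the section "EGFR degradation is preserved."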